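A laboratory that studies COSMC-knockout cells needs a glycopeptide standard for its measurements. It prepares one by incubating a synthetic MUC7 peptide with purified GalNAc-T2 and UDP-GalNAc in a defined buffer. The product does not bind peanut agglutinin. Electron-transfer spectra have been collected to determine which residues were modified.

Use an ordinary Tn search, with variable HexNAc (+203.0794 Da) on serine and threonine, and read the positions from the fragment ions. Adding Hex1HexNAc1 matters for proteins made inside COSMC knockouts, where the intact C1GALT1 gene may support traces of core 1 that peanut agglutinin misses. Reports of this conflict, so check cell-derived samples individually. This standard, however, was made in a reaction containing neither core 1 synthase nor a galactose donor. Core 1 cannot form there, and HexNAc alone describes the possible additions.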